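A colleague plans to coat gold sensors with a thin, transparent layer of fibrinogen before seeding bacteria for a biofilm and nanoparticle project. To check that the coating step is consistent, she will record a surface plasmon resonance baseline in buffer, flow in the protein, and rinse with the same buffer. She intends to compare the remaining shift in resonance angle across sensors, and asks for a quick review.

The angle is the appropriate measurement for this step. It becomes a poor early guide once coated ceria-silica particles are added to a thin Staphylococcus aureus biofilm, where it falls for about eight hours irrespective of charge and minimum reflectivity is needed to distinguish the cationic ones. Her run ends before any cells or particles enter the channel. A thin, clear protein layer barely scatters or absorbs light, so dip depth has little to add, while the angle tracks the mass bound to the gold.

She should wait for a stable baseline, keep protein concentration, contact time, flow and temperature the same for each sensor, and rinse until the reading settles. The quantity to compare is Δθ = θ(after rinsing) − θ(before protein). Taking both readings in the same buffer matters most, because it removes the contribution of dissolved protein to the bulk refractive index. Similar retained shifts then indicate similar amounts of coating.

The plan is approved as written, with angle shift as its readout.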